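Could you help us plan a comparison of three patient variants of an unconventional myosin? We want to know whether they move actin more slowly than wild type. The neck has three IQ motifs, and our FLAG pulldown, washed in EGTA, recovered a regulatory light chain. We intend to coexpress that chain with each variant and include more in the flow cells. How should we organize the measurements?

First establish what wild type needs for full speed, or your comparison may reflect differences in neck occupancy. A washed pulldown favors the tightest partner and can show no calmodulin even when calmodulin normally holds most sites. Your extra regulatory chain could also slow the motors, probably by competing for those sites.

1. Repeat the capture with 1 mM calcium alongside 1 mM EGTA, including a construct without IQ motifs. Carry calmodulin forward whatever the outcome.
2. Coexpress both candidates with the heavy chain, and purify with free calmodulin present.
3. In EGTA, titrate each chain alone and in combination, covering 0–10 µM calmodulin. Fit the rescue to v = v0 + (vmax − v0)C/(EC50 + C), where C is added concentration, v0 is unsupplemented speed, vmax is the plateau, and EC50 gives half the increase.
4. If calmodulin helps and extra regulatory chain hinders, omit free regulatory chain and keep calmodulin well above EC50. Leave calcium out, since it can slow motility.
5. Confirm saturation for each variant, then compare plateau speeds across independent preparations.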